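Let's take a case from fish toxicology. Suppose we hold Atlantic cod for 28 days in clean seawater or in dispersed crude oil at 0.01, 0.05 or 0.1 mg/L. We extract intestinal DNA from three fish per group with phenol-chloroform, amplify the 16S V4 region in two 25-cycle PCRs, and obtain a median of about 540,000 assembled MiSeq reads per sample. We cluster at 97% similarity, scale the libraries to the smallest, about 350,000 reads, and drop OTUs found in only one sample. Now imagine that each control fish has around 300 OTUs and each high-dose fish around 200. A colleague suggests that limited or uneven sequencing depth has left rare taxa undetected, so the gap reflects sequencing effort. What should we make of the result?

We first notice how many reads we have for so few OTUs. With 350,000 reads spread over 200 to 300 OTUs, we average more than a thousand reads per OTU. Gut communities are very uneven, so the more useful question is how rare a taxon must be for us to miss it. One making up 0.01% of the amplicons should yield about 35 reads and will essentially always appear. Even at 0.001%, we expect three or four reads and have roughly a 97% chance of seeing it at least once.

For effort to explain the gap, the high-dose fish would need to have been sampled much less thoroughly than the controls, at a depth where new OTUs were still accumulating quickly. Here even the smallest library is very deep, and we have brought all the others to that size. Dropping OTUs found in only one sample further trims the sporadic detections that depend most on read number. We may still miss some extremely rare organisms, but we apply about the same detection limit to every fish. If a hundred taxa are present in the exposed fish yet consistently fall below that limit while remaining detectable in controls, that is itself a difference between the communities.

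We can therefore set our colleague's explanation aside. The high-dose fish have about a third fewer detectable intestinal OTUs than the controls, and the pattern holds in all three fish in each group. We would report the individual counts and describe the result as lower gut bacterial richness after 28 days at 0.1 mg/L, consistent with oil exposure suppressing some taxa and favouring others. From here, we can use the 0.01 and 0.05 mg/L groups to see whether richness falls progressively with dose, and examine which taxa were lost or enriched.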